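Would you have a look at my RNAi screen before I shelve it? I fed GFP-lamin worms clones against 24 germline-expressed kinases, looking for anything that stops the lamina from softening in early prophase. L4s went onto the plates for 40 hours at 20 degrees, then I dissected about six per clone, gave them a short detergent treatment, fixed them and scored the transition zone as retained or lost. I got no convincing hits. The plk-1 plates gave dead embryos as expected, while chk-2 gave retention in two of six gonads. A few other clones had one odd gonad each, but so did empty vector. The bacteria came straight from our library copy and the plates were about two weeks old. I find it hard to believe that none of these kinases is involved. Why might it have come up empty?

Weak knockdown is my best bet, so don't shelve it yet. CHK-2 is needed for this lamina change, making chk-2 your positive control, and two of six suggests you would have missed most hits. Dead plk-1 embryos only show that a very sensitive target responded.

In order, I would address these causes:

- Exposure was probably too short to clear existing protein. Feed from L1 or score the F1, using 48 to 72 hours from L4 for clones that disrupt germline development.
- Extraction can miss partial defects, even in plk-2 mutants, perhaps because residual phosphorylation keeps lamin extractable. Also measure the background-subtracted rim-to-interior GFP ratio in equatorial confocal planes of unextracted nuclei. It normally falls from mitotic zone to transition zone, so retest clones with a smaller drop than empty vector.
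- Older plates may induce poorly. Use plates under a week old with 1 mM IPTG and 25 µg/ml carbenicillin, seed fresh cultures and induce overnight.
- Kinases can cover for each other, as PLK-1 partly does for PLK-2. Test paralogs by RNAi in a mutant background.
- Library wells can be wrong or mixed, so streak out and sequence your clones.

First, pilot chk-2, plk-2 and empty vector with both readouts, scoring 20 gonads each blind with identical detergent timing. Check diakinesis with DAPI, since strong chk-2 knockdown gives about 12 univalents. Six bivalents mean the RNAi is weak, while univalents without retention in chk-2 gonads point to overly harsh extraction.

Rescreen with both readouts once most chk-2 gonads retain lamin. If feeding never gets there, switch to mutants or auxin degrons for your best candidates.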